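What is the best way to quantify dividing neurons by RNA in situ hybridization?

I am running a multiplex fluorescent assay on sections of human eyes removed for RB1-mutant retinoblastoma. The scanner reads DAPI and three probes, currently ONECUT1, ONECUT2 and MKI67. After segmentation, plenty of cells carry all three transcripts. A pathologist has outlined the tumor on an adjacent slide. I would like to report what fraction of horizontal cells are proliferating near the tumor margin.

Best answer: Swap one ONECUT probe for a cone-lineage probe, such as CRX, before calculating anything. Tumor-like cone precursors can transcribe both ONECUT genes, so your triple-positive cells may be cycling tumor cells. They can make horizontal cells appear to expand even where they are becoming scarcer. The adjacent outline cannot tell you which individual cells are tumor.

Confirm that CRX labels the tumor and spares horizontal cells in uninvolved retina. Then assign transcripts to individual cells, checking across focal planes. Treat ONECUT-positive, CRX-negative cells as candidate horizontal cells, and record double positives separately.

Your cycling fraction is MKI67-positive candidates divided by all candidates. Also report contamination, which is ONECUT-positive, CRX-positive cells divided by all ONECUT-positive cells. Include absolute counts, since tumor growth dilutes percentages, and examine any cycling candidates with a further panel containing VSX2 to check for progenitors.

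The co-expression evidence comes mainly from organoids, with support from patient transcripts, and this scoring has not been benchmarked. If you can get single-cell data, look for your probe targets in the proliferating cone cluster.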